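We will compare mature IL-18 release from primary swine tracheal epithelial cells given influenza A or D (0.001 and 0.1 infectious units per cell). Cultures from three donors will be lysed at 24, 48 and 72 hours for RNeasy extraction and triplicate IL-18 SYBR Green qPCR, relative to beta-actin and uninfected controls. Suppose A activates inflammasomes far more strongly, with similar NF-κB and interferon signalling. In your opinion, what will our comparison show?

I start with how mature IL-18 gets out of a cell. Epithelial cells already hold a pool of pro-IL-18, which inflammasome-activated caspase-1 cleaves, with release through gasdermin pores or lysis. None of that requires new IL-18 transcript, and qPCR on cell lysates detects neither cleavage nor release.

Could the message still track release indirectly? Its regulation depends largely on basal expression and on NF-κB and interferon signals, which are stipulated to be similar. Feedback from released cytokines would have to be strong to separate the viruses, and I'd expect it to be modest. Cell death or host shutoff could shift the ratio to beta-actin, especially late at the higher dose, but that would not measure secretion either.

So I expect your comparison to show similar, probably modest, IL-18 mRNA changes for A and D, even while A releases substantially more mature IL-18. Reading that as equal release would be wrong. I would collect supernatants at the same times, adding an earlier sample, and use a porcine assay validated for the mature form, or immunoblot to separate the roughly 18 kDa product from its 24 kDa precursor. A caspase-1 inhibitor and LDH measurement would help distinguish processing from precursor leaking out of dying cells.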